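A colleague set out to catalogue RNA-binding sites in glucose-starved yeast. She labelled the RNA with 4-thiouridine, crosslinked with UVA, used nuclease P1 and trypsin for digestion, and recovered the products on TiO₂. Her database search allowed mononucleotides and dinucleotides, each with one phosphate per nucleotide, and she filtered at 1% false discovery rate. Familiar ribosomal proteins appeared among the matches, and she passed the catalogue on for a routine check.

These matches may be sound, but the largest class could be missing. Despite P1's usual products, this workflow can yield mainly a mononucleotide with two phosphates, which none of her masses covers. She should repeat the search with C9H12N2O11P2 (+385.9916 Da) added and compare adduct counts, since its dominance has not been widely tested. She should also process an aliquot with lambda phosphatase. Matches that remain when ordinary phosphopeptides are depleted point to phosphate on the nucleotide. Individual sites need fragment evidence before joining the catalogue.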